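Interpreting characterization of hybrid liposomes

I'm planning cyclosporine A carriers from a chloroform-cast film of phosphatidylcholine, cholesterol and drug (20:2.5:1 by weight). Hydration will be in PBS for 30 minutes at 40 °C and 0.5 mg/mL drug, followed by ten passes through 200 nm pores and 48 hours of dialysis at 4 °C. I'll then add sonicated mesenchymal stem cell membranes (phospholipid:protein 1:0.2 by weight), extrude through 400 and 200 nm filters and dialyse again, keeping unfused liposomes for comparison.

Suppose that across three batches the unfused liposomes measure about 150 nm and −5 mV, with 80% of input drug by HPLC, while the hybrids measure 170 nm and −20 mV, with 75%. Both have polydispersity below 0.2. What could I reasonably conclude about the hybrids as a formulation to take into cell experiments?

Cyclosporine A is very hydrophobic and sits mainly within the lipid bilayer. Extrusion briefly opens and reseals vesicles, which lets them mix with cell membrane fragments. That could spill a water-soluble cargo from the core, but a drug dissolved in the bilayer largely travels with the lipid, here in about twentyfold excess by weight.

Your HPLC figures also put a size on any escape, because they follow dialysis, which removes released drug. Going from 80% to 75% of input means that the hybrids keep about 94% of their previous load through the extra extrusion and dialysis. That loss is small enough to be ordinary handling.

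The other measurements fit membrane incorporation. A 20 nm increase is reasonable for added membrane material, and the shift from −5 to −20 mV is what anionic lipids and sialylated proteins should produce, when measured in the same buffer. Polydispersity below 0.2 indicates a fairly uniform population without substantial aggregation, although these measurements do not distinguish complete fusion from surface association.

You could reasonably conclude that you have a reproducible, well-loaded, membrane-modified formulation of about 170 nm that is suitable for cell experiments. It carries roughly 0.375 mg of drug per mL of original hydration volume, against 0.40 mg for the unfused liposomes. Dose both by their measured drug concentrations and go ahead, using the unfused liposomes to show what the membrane adds.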